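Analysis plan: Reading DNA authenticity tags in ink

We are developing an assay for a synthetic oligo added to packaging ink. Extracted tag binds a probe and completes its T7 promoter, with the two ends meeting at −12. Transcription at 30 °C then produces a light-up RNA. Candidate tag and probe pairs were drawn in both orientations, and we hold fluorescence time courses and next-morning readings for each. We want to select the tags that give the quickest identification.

Candidates will first be grouped by the strand that the tag completes. A tag completing the template strand should give nearly intact activity, whereas one completing the non-template strand may need about twice as long. A pooled ranking would wrongly blame this difference on tag sequence.

The primary measure will be the background-subtracted early slope, compared within each group. Onset delay and half-response time will be secondary. Next-morning readings will not inform the ranking, because saturation conceals speed.

Finalists will all use a continuous non-template probe strand containing the docking arm, promoter and reporter region. The template strand will have its 3′ end at −12, and the tag will supply the rest. Promising pairs in the other orientation will be rebuilt this way before being judged.

Support for the twofold figure is narrow, so we will not apply it as a correction. We will measure both orientations in ink extract against intact and tag-free controls, with one transcript, one enzyme batch and tag at least equimolar to probe.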